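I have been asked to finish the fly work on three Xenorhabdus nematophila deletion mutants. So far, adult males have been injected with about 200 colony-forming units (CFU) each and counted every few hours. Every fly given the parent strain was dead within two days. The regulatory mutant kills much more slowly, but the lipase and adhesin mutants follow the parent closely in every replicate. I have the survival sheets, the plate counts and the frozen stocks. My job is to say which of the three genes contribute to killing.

Data like these arise when someone picks a dose because it reliably kills every fly. With so lethal a bacterium, even a few dozen cells of a mildly impaired mutant can probably overwhelm the host on the usual schedule. Replicates would just reproduce that saturation. The regulatory mutant does not reassure me either, since it only shows that a severe defect is visible. I need a dose at which the parent just fails to kill everything.

1. I will dilute the parent in threefold steps until some flies survive.
2. I will compare all four strains at the dose giving about 90–95% parent mortality and at three times that dose. My first guesses are 10 and 30 CFU, with over 50 flies per group in each experiment. Those doses rest on little evidence, so my titration decides.
3. I will check that survivors are not simply uninfected. For a Poisson mean of m cells, the fraction receiving none is exp(−m), and the coefficient of variation is 1/√m. At 10 CFU, I can accept 32% variation because fewer than 0.01% get nothing. At 3 CFU, 5% get nothing, which could explain my survivors.
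4. I will plate every inoculum, since a slightly underdosed mutant could look attenuated.
5. I will score for about four days to catch the later deaths.
6. I will run a log-rank test of each mutant against the concurrent parent at each dose, and report time to death and final survival.
7. I will repeat with independent cultures and try to complement any deletion that shows an effect.

A defect at both doses would suggest a larger contribution, and a defect only at the lower dose a smaller one. Neither would establish a role in oral infection. For now, my entry for the lipase and adhesin mutants reads, "No difference was detected at 200 CFU."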